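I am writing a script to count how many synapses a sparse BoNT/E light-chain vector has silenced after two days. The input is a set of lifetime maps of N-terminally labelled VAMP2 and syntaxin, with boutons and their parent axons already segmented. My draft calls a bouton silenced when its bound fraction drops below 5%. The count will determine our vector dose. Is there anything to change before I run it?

Apply your threshold to the parent shaft instead. Cleaving SNAP-25 empties the shaft of cis complexes, but the labelled proteins stay roughly 15% bound in boutons, probably as binary complexes. Your present rule would miss most silenced synapses and lead you to overdose.

Among axons with comparable acceptor expression, flag those whose shafts approach donor-only background, then count their boutons. Validate a subset by staining for intact SNAP-25. Flagged boutons should still stand out, at the untreated bouton-minus-shaft difference or several points higher, even though they cannot release.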